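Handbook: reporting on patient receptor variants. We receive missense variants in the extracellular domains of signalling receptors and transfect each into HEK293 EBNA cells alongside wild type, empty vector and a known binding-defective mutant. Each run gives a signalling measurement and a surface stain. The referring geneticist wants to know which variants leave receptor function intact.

Retest every apparently normal variant in other cells before reporting it.

1. Use a disease-relevant host and an unrelated non-production line, because production cells can give a defective receptor normal signalling and surface expression, possibly by folding it better.
2. Include a mild folding mutant where available, because binding mutants fail even in forgiving cells. A host that passes it cannot support normal calls.
3. Match constructs, readout and timing, so that disagreements reflect the cells. Evidence for masking is thin, and this checks it directly.
4. Report "normal" only when both non-production hosts agree.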